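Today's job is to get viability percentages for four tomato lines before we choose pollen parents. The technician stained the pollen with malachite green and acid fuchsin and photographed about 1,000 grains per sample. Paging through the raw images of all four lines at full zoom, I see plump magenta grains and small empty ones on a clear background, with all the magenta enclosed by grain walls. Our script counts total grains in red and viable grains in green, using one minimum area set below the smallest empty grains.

Is one minimum area enough? It causes trouble when viable grains carry little balloons of fuchsin-stained material, probably cytoplasm pushed out during staining. Those show in green but not in red, so a cutoff low enough for aborted grains lets them through as extra viable pollen. Such material needs a higher minimum in green, just under the smallest viable grain.

Here, though, the magenta is entirely inside the grains, and I have looked at every line. There are no small stained particles for a higher green minimum to remove, so it would give me the same count. The existing cutoff already keeps the aborted grains in the total.

I will run the script as it stands. For each sample, I will add up the counts across images and calculate 100 × green count / red count. As with any automated count, I will look over the outlines and score a few fields per line by hand. Then I can send the ranking, labeled as viability by staining, since we have not tested germination.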